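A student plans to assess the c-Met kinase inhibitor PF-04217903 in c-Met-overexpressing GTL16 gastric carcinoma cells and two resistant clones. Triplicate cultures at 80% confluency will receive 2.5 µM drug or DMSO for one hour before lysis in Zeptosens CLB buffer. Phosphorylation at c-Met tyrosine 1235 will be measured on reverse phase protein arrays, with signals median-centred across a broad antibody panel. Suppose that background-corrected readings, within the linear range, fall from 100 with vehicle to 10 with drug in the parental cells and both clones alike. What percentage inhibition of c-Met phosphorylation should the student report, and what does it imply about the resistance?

The readings are background-corrected and linear, so the fall from 100 to 10 represents a 90% loss of signal. What remains to be judged is whether that loss reflects reduced phosphorylation.

A phospho-specific antibody would also give less signal if the drug depleted c-Met protein. To explain the whole effect, however, nine tenths of the receptor would have to disappear in an hour, requiring a half-life of about 18 minutes even with no replacement. Receptor turnover generally takes hours, and kinase inhibition tends to slow activation-driven degradation. By contrast, phosphatases strip the activation loop within minutes once the kinase is blocked. Even a 20% loss of receptor would only change inhibition per receptor to 87.5%, and the denaturing lysis recovers internalised receptor too. Total c-Met on the same array would confirm this, but depletion is an unlikely explanation.

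Median centring deserves a thought because blocking a dominant kinase lowers many downstream phosphosignals and could pull down the panel median. A broad panel should shift only modestly in an hour. If the median fell by 20%, a centred result of 90% would correspond to a true reduction of 92%, which leaves the interpretation intact.

The student should report about 90% inhibition of c-Met Tyr1235 phosphorylation, relative to each line's vehicle control, after one hour at 2.5 µM in the parental cells and both clones. The drug still reaches and inhibits its target in the resistant cells, which argues against drug exclusion or a binding-site mutation that prevents inhibition at this dose. Resistance most likely arises downstream or through a bypass pathway, although one high dose does not exclude a smaller shift in potency. The useful next comparison is whether phospho-MEK, phospho-ERK or phospho-AKT persists in the treated clones while falling in the parental cells.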